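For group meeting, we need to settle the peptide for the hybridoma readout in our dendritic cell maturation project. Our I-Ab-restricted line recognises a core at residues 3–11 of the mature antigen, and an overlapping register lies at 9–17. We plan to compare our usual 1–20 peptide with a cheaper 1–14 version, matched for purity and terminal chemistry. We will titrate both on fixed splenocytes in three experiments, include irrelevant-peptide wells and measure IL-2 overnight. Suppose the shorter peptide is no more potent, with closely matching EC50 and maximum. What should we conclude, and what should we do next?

Cutting back to 1–14 keeps the whole 3–11 core, with two flanking residues on one side and three on the other, while removing the complete 9–17 register. If that register were tying up much of the long peptide in a form our hybridoma cannot see, we might expect the short one to be more potent. Matching curves would suggest that such competition is minor.

We could get the same curves, though, if truncation removed a competing register and also cost us some binding or stability, with the effects cancelling. IL-2 cannot separate those explanations, so we should not claim that 9–17 never binds. Fortunately, choosing a reagent does not depend on which is true.

Could the match itself be misleading? A ceiling on IL-2 output could equalise the maxima, but a substantial potency difference should still shift the EC50 across a full titration. Purity and terminal chemistry are matched, irrelevant-peptide wells cover nonspecific stimulation, and three experiments make a chance agreement unlikely.

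What remains is that fixed splenocytes do not internalise or process peptide. Live dendritic cells do, and their proteolysis and class II turnover change with maturation. The two lengths could therefore behave alike here yet differ in the project, where we might mistake altered peptide handling for a change in presenting capacity. We think the risk is modest, since both can load directly at the surface, but it bears on the very comparison we care about.

We will conclude that 1–14 is an equivalent stimulus on fixed cells and adopt it, without pursuing the register question. In the first scheduled dendritic cell experiment, we will titrate leftover 1–20 alongside it on immature and mature cells, and retire the longer peptide if both report the same maturation effect.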